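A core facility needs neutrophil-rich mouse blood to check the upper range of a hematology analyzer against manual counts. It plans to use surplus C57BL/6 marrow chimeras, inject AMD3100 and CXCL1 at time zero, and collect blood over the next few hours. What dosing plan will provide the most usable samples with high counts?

A blood count reflects cells entering and leaving the circulation. AMD3100 weakens the CXCR4 signal that holds neutrophils in marrow, and CXCL1 draws them out through CXCR2. That suggests giving both at once.

However, the number of usable samples equals the number of mice dosed, times the fraction well at collection, times the fraction of those with high enough counts. Simultaneous injection attacks the second term, since it rapidly kills such chimeras, wild-type ones included. Sequential injection leaves them outwardly healthy, possibly owing to the interval.

The third term decides whether you need two drugs. Expect roughly an eightfold rise from CXCL1 alone and almost double that from the sequence. If you need the higher range, give 5 mg/kg AMD3100 intraperitoneally and, after 20 minutes, 40 µg/kg CXCL1 intravenously.

Since laboratories disagree on tolerability, check the second term locally. Assign a few mice each to the sequence, each drug alone and vehicle, with uninterrupted monitoring and approved humane endpoints. Count at 0, 1, 2 and 3 hours. Use the sequence for the analyzer samples if its recipients stay well and outcount both single-drug groups.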